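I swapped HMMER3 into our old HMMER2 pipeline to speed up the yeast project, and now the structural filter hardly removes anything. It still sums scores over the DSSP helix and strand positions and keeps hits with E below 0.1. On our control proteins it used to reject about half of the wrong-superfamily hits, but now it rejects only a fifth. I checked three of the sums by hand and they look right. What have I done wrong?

Your sums are probably fine, but the 0.1 cutoff doesn't transfer. After structural rescoring, HMMER3's wrong hits tend to look more significant than HMMER2's. The statistics differ, and alignment probably contributes too. HMMER2's default mode aligns the whole domain model, so a wrong hit is forced through helices and strands it doesn't fit and collects negative scores. HMMER3 only aligns locally, leaving your filter the best-matching fragment.

Expect to need a cutoff roughly 100 to 1,000 times stricter, starting near 0.001 to match your old filter. Passing half the wrong hits is still generous, so sort your wrong control hits by structural E-value, choose the cutoff that passes a share you can accept, and check errors and sensitivity on held-out superfamilies. If you rebuilt the models, also check that the DSSP positions still map to the right match states and that the E-values use HMMER3's own calibration.

If that costs too many true hits, take twenty wrong hits that used to fail and now pass, and compare the fraction of the model's DSSP positions aligned by each version. If coverage has dropped, use HMMER3 as a permissive first pass (E around 10), then realign the candidates with the original HMMER2 models and filter those. Fix the database size with -Z to keep the old E-value scale, and recheck the cutoff. Requiring about 70% core coverage is a simpler alternative, but loses real partial domains.

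Compare the absolute numbers of surviving wrong hits too. HMMER3 may never report the easy ones your filter used to remove, so a fifth could be no worse if no more get through and you keep as many true hits.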